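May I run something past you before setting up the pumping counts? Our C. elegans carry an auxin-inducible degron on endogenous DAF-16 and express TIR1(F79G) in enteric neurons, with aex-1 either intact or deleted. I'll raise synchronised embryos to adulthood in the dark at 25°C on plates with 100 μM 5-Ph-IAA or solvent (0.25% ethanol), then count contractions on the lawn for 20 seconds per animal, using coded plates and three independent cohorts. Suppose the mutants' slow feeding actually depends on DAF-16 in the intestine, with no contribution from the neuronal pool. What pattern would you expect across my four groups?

The degron only works where TIR1 is present, because 5-Ph-IAA acts by bringing the tagged protein to TIR1(F79G) for ubiquitination. So your treated worms should lose DAF-16 in the enteric neurons and keep it in the intestine. If the intestinal pool is what slows the mutants, the cause of their slow feeding is still in place.

Could the compound itself shift pumping? Your 100 μM is generous for this system, but both genotypes get it, the ethanol is matched, and any general effect would show in the aex-1-intact pair. To mimic rescue it would have to speed up the mutants selectively, and I see no reason to expect that.

I'd therefore expect both aex-1-intact groups to pump normally, at very roughly 80 to 100 contractions per 20 seconds, and both deletion groups to be slower by about the same amount. Across your three cohorts, that means a genotype effect, with no rescue by 5-Ph-IAA and no genotype-by-treatment interaction. Rescue would appear only with TIR1 expressed in the intestine.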